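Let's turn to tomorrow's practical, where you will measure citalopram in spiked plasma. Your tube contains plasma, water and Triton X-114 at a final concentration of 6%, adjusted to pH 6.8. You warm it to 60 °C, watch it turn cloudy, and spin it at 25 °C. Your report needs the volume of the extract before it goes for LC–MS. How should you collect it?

You simply decant. There is a case where that falls short: add 20–30% ammonium acetate, and the surfactant can end up with a watery layer on either side, so you need a microsyringe to take out the one below. But look at our ingredients. We added no ammonium acetate, so we get two layers, with the thick surfactant phase resting on the bottom. Pour away the liquid above it, measure what stays behind, and then dilute with ethanol. The volume you measured is the one to report.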